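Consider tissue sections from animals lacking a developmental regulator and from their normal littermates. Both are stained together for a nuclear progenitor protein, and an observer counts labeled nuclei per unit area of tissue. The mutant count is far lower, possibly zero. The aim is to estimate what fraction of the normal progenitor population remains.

Let a cell contain an amount m of marker. Its signal is approximately s × m, where s is staining sensitivity, and it is counted when that signal exceeds a threshold T. For true density N:

Observed density = N × f, where f is the fraction of cells with m > T/s.

Therefore:

Observed mutant/control ratio = true ratio × f(mutant)/f(control).

Identical processing matches s and T, but it cannot match m. If the mutation lowers m, f(mutant) can approach zero while f(control) stays near one. Bright controls therefore cannot validate an empty mutant.

It follows that you must raise s without raising background, and judge success in mutant tissue. For PAX7, try acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. The gain is unquantified and may not generalize, so compare citrate retrieval, acetone and both on adjacent mutant sections, alongside no-primary controls. Apply the best to both genotypes.

Confirm that f(mutant) exceeds zero at a stage or site where the cells persist. Finally, no sensitivity recovers cells with m = 0, so check independent markers or a lineage reporter.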